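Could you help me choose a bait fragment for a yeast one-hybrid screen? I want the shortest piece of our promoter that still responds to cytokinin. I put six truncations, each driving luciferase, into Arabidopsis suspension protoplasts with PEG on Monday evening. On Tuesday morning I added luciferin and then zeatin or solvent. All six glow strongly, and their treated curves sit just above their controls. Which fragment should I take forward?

Repeat the series in a single day before choosing, with luciferin added about 6 hours after transfection and zeatin an hour later. By Tuesday morning, luciferase made without hormone had probably buried most of the induction, so responsive and unresponsive fragments would look alike even in responsive cells. Baseline normalization cannot recover the difference. Six hours comes from one culture, so check your longest construct at 4, 6 and 8 hours against overnight. Then take the shortest fragment whose treated curve area clearly exceeds mock, given the replicate noise.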